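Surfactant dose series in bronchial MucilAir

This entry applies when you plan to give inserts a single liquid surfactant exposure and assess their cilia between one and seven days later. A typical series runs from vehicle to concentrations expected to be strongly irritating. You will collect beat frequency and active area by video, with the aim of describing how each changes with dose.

1. Measure survival on every filmed insert. Largely dead tissue can give high frequency or active area, so an area threshold is insufficient.
2. Sample medium for lactate dehydrogenase (LDH), film, wash, measure resistance, run resazurin and fix for histology. This sequence gets every result from one insert.
3. Normalise viability to vehicle and consider the assays jointly, because viable tissue can temporarily read below 200 Ω·cm².
4. Chart both video readouts against viability before fitting, to expose mismatches. Retain low areas in viable inserts, which reflect impaired cilia.
5. View recordings from low-viability inserts that clear the area threshold. Record attached beating cilia as survivors in damaged tissue, adding fields if possible. Discard readings from debris, drift or floating cells, since these are not beating.
6. If step 5 reveals false readings, try excluding from both fits inserts under 50% viability with damage confirmed by LDH or histology. Compare 30%, 70% and all-insert fits, because this unproven rule may sacrifice true beating.
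7. Fit curves if enough doses remain. Otherwise, state the highest no-effect and lowest-effect doses.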